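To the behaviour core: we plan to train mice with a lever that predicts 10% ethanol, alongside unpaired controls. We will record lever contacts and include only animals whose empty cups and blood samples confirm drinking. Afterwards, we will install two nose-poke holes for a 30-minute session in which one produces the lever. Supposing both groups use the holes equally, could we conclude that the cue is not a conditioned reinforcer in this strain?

The usual objection would be that the mice never drank the ethanol, but your inclusion rule answers that. What limits the conclusion is that they would meet the devices, learn their function and be judged on them in the same half hour. When acquisition and measurement coincide, an animal that has yet to develop a preference can look just like one that never will.

Here, equal poking could mean either an ineffective cue or a premature test. You could report no preference in that session, but calling the strain insensitive would risk a false negative.

In rats, reinforcement by an ethanol cue can be missing at first and appear only in some later sessions, sometimes solely in sign-trackers, the animals that engage the lever during training. Exploration of the holes might conceal it, or the response might be learned gradually. Neither account is proven. Findings also differ among laboratories, and food cues commonly work in one session with no habituation described. For mice, this is therefore a suspicion to check.

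Please book about four consecutive daily tests without ethanol, keeping all four even if you habituate the mice, since brief exposure does not guarantee an immediate effect. Identify sign-trackers beforehand and plan to compare them with the remaining paired mice. We would analyse group, aperture and session together, using prespecified, corrected comparisons to ask whether the active-minus-inactive difference is larger in paired than in unpaired animals. Before accepting a null, examine the counts at both holes on each of the four days.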